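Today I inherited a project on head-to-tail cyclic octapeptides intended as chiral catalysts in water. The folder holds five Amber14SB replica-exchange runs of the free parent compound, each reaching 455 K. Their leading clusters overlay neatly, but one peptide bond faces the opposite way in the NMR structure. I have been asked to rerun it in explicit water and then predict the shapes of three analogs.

A quick rerun would treat five matching answers as proof of convergence and charge the error to the solvent. Yet turning that part of the ring may take a concerted flip of adjacent ψ angles, and all five runs faced the same barrier. Explicit water could cost up to a hundredfold more and leave me equally stuck.

I will first plot the mismatched torsions and look for return trips. Then I will extend the ladder upward, changing nothing else, until they cross repeatedly. If the leading cluster fades at 300 K, that points to trapping. I also want one run with simulated tempering and another with Amber96 ψ terms. I can fault the model's energetics only if the cluster keeps winning while crossings go both ways.

For the analogs, I will run both Amber96 and Amber14SB with both samplers, merge equal numbers of 300 K frames, and take the biggest cluster's centroid. False basins usually vary between protocols while the real one reappears. That mainly insures me against an unlucky choice, so I will try it on the parent first.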